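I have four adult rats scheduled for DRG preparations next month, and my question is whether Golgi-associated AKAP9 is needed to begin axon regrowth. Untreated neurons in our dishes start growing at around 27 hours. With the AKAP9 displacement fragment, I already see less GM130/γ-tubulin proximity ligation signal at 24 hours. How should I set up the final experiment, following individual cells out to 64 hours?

Keep that ligation result as your evidence about the Golgi pool, but collect the regrowth data with CRISPR knockout. The fragment is usable to roughly 36 hours. Prolonged expression leaves too few healthy neurons, and you could mistake their decline for a specific initiation defect.

Budget one rat, about a million cells, per nucleofection, so you will need extra animals to cover controls. Give freshly dissociated cells 0.5–1 µg each of membrane GFP and a BFP-marked AKAP9 Cas9 plasmid, staying within 2 µg altogether. Refresh the medium two hours later. Run a non-targeting guide and, ideally, a second AKAP9 guide.

Knockout is quick enough here, but check AKAP9 staining at 48 hours rather than assuming loss at 24. Take frames every 15 minutes from 24 to 64 hours. Have a blinded colleague count first sustained axons among living, initially axonless neurons for each rat, logging deaths separately. Expect most controls and few knockout cells to initiate.

The fragment's survival window is only loosely documented, so count surviving cells in those cultures too.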